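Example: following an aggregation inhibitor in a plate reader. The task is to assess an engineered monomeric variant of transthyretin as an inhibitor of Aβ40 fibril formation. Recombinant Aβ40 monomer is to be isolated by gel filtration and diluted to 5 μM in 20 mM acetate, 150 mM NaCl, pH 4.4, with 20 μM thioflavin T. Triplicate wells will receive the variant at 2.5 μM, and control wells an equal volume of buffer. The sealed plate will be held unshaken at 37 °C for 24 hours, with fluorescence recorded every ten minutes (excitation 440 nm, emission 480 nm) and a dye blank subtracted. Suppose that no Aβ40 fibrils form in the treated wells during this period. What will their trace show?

Thioflavin T inhibition assays work simply when the additive stays soluble and leaves the dye dark, so that only Aβ contributes signal. The dye recognises amyloid-like structure regardless of which protein supplies it, and transthyretin is itself amyloidogenic.

Native transthyretin is protected by its tetramer, whose slow dissociation limits aggregation. The engineered monomer lacks that barrier. Although reasonably stable at neutral pH, it partly unfolds at pH 4.4 and 37 °C, which are standard conditions for aggregating transthyretin. It then assembles without needing seeds or shaking.

The amount is modest, roughly 0.035 mg/ml, which will slow assembly but is unlikely to prevent it over 24 hours. By mass it exceeds the Aβ40, at roughly 0.022 mg/ml, so even aggregates that stain less brightly should be visible. Subtracting a dye blank will not remove their contribution.

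The treated trace should therefore rise despite the absence of Aβ40 fibrils, probably with little or no lag, and tend towards a plateau. Its height cannot be predicted reliably, and it could be misread as failed inhibition or accelerated aggregation. Variant-only wells are needed, although subtraction is approximate because Aβ binding may alter the variant's aggregation. Repeating near pH 7.4, with pelleted Aβ measured by immunoblot, would test inhibition more cleanly.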